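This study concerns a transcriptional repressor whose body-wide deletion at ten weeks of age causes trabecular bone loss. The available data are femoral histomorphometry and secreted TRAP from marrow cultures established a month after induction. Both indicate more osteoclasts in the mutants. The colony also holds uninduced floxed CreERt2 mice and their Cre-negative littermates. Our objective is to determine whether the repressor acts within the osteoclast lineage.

The existing cultures will not count as evidence of intrinsic action, because conditioning inside the mutant animal could produce their whole phenotype. Macrophages from uninduced mice of both genotypes will instead receive 4-hydroxytamoxifen or vehicle before submaximal RANKL, with deletion verified by genomic qPCR. The primary estimate will be the mean treated-minus-vehicle difference in secreted TRAP for Cre-positive mice, minus that for Cre-negative mice. We will compare its confidence interval with the existing culture effect. A matching increase will support intrinsic action. A tight interval around zero will favour other cells, without excluding earlier progenitors.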